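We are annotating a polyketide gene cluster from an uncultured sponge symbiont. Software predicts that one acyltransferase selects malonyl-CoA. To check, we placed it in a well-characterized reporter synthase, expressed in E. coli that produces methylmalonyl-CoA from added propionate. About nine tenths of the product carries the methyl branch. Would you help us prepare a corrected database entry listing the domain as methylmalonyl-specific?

List it as experimentally undetermined, because the prediction may be right. Fatty acid synthesis and tight regulation keep your host's malonyl-CoA low, letting propionate-derived extender win even against the domain's preference. Install matC and matB so the cells can take up malonate and turn it into malonyl-CoA. Holding propionate constant, test the old and new strains at zero and 20 mM sodium malonate. This can move the ratio by two orders of magnitude, though an unfamiliar domain may respond differently. Annotate from the malonate-fed matBC culture, after confirming that the unbranched product's titre climbed.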